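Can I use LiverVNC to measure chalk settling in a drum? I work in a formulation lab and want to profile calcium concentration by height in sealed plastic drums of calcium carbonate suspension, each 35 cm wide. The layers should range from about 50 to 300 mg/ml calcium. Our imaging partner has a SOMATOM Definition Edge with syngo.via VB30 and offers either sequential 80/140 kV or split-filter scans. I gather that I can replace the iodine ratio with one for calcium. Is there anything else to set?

Yes, you need to turn off the iodine beam-hardening correction, because changing the ratio leaves it running. It takes your number to be a head-sized value and adjusts it by the amount iodine would need. Your drum is as wide as an abdomen, and that adjustment is too much for calcium. At that width, sequential scans come out about 20% low. Split-filter virtual non-calcium values can bottom out with a head ratio or max out with a body ratio. Extra dose or smoothing won't rescue them.

Here is what I would do:

1. Choose one scan mode and stay with it. Sequential is more forgiving, as a wrong-size ratio costs roughly 60 HU at high concentrations, against 200 HU for split-filter.
2. Make uniform standards at 50, 100 and 300 mg/ml calcium in your suspension base, thickened so they stay mixed. Scan them inside a water-filled drum of the same width.
3. Plot their low-energy HU against their high-energy HU. Enter the slope as your ratio, with the correction off. For orientation, that scanner gives 1.57 sequentially and 1.14 with the split filter at 35 cm. At 20 cm the values are 1.52 and 1.19, so the size trends run in opposite directions and you can't infer one from the other.
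4. Scan the standards again with a tube of chalk-free base. The fix is known to work for phantom inserts on that system, and this scan tests whether it carries over to your suspension.
5. Read the blank in the normal mixed image, where decomposition can't affect it. Compare it with the standards' virtual non-calcium values under both your partner's usual settings and the new ones.

Pick your tolerance beforehand. Should the usual settings meet it, keep them, and should both miss, use neither. If only the new settings pass, save them and run all your drums with them.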